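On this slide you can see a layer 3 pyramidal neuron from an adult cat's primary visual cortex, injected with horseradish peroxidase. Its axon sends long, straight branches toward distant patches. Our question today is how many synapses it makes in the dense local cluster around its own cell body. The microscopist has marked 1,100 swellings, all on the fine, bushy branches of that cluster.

The answer is roughly 1,100, at one synapse apiece. Before accepting that, ask yourselves where the marks lie. Had they been on those straight branches heading for other patches, we would multiply by about 0.55, because close to half of the swellings there contain mitochondria and have no vesicles to release. But every mark here is inside a cluster, where a swelling almost always forms a synapse. So we use the ordinary conversion and label the result as an estimate of the cell's local output.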